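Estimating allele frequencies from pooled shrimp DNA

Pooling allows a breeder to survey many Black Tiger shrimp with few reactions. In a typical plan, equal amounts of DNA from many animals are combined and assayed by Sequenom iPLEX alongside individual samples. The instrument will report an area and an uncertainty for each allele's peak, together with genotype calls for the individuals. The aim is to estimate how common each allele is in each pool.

Subtract each peak's uncertainty from its area first, in individuals and pools alike. Compared with raw ratios, this can markedly narrow homozygote clusters while scarcely moving heterozygotes. Discard weak assays, zero any negatives, and convert the adjusted A and B areas, x and y, to p = atan2(y, x)/(π/2), using radians.

Homozygote means may still lie far from 0 and 1, which no heterozygote-only correction can repair. For each SNP, therefore, assign the individuals' AA, AB and BB means frequencies of 0, 0.5 and 1. Read pool frequencies by linear interpolation, clamping beyond the ends.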